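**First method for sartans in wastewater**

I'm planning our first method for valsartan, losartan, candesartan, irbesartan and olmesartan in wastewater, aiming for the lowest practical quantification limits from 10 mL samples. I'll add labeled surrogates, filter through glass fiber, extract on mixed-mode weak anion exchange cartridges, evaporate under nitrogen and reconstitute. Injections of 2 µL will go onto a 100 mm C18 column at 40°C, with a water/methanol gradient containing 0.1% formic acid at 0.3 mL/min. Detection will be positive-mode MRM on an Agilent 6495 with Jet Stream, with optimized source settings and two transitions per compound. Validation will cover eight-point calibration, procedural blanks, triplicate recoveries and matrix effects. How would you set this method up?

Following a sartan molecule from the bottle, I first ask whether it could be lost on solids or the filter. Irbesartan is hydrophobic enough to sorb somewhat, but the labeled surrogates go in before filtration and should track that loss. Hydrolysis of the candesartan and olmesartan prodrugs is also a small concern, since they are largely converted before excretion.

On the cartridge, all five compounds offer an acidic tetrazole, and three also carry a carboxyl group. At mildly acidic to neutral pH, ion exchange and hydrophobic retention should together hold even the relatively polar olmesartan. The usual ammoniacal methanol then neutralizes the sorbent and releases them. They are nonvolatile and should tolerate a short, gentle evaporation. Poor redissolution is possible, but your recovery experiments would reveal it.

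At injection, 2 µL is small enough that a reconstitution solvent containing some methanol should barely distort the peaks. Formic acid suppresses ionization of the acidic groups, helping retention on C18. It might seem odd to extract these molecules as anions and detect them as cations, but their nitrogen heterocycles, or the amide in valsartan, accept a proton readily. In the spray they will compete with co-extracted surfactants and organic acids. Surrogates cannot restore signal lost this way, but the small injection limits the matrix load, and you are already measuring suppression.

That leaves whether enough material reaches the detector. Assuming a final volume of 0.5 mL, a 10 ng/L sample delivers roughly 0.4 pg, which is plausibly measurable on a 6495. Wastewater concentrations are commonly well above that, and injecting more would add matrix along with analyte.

Measurable is not the same as the lowest practical limit, however. With sample and injection volumes fixed, what decides how many of the arriving molecules become ions? Much depends on the additive, which dominates the droplet chemistry and has been chosen here by convention. Protonation in an acidic solution does not guarantee the best yield of [M+H]+ in the gas phase. Dilute ammonium fluoride, though better known in negative mode, also raises positive-mode response for some compounds. Source tuning and validation in formic acid alone could look entirely satisfactory while leaving that signal unused, and changing later would mean validating again.

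Before fixing the method, I would compare 1 mM ammonium fluoride with 0.1% formic acid in positive mode. Inject a standard of about 5 ng/mL and a spiked extract with each, flushing between additives and widening the acquisition windows because retention will shift. The gain has to be measured, so adopt fluoride if it improves signal-to-noise on the weaker transitions, then validate as planned.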